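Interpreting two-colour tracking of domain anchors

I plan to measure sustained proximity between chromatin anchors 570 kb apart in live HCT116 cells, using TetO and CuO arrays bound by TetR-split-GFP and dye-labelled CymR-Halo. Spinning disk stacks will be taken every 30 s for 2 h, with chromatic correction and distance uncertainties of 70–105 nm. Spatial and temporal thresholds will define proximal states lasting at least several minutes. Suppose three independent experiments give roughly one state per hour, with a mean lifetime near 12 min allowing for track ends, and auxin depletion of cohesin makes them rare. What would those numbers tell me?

Let's start with the clock. A 12 min state spans 24 frames, so we sample it well. We will miss encounters lasting seconds, but our definition already excludes them. Could we merge separate states? With one per hour, the gaps average roughly 48 min, so few should fall within a 30 s interval. Rapid release and recapture would have to be common to matter, and even then we would be timing an episode of sustained proximity.

Next, what else differs in our control? Both conditions share the arrays and optics, but removing cohesin also loosens the domain. Chance proximity therefore won't cancel exactly, and 70–105 nm uncertainty cannot distinguish touching from being nearby. To explain most events, though, freely fluctuating anchors 570 kb apart would have to stay within a tight threshold for many minutes. The duration requirement should reject most such encounters, leaving some threshold dependence in the numbers.

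We can therefore read this as recurrent, transient, cohesin-dependent anchor proximity. One state per hour of tracking, lasting 12 min, means the anchors are proximal roughly 20% of the time. That fits loops that form and dissolve repeatedly, with 12 min describing the proximal state rather than cohesin's residence time.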